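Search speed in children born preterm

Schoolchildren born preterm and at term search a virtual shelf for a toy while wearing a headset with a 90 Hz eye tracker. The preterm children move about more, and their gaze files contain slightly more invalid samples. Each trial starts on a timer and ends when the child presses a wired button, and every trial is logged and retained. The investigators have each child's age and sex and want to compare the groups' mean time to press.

Uneven tracking threatens measures calculated from gaze, because gaps can break up saccades and make one group's appear shorter. Such outcomes call for percent invalid samples as a covariate. Here, however, the timer and button supply the outcome, and gaze plays no part in starting or selecting trials. A missed eye sample cannot alter the recorded time.

The ordinary analysis therefore applies. Average the times for each child, fit `response_time ~ group + age + sex`, check the residuals, and report the group difference with its confidence interval.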